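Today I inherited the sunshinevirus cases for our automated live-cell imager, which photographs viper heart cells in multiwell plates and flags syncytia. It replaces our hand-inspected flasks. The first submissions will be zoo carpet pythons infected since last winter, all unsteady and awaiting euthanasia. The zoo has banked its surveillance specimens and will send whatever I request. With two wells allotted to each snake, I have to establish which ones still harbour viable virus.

Wells given hindbrain could photograph as clean for weeks and wrongly suggest clearance. Better imaging cannot rescue a poor specimen, and chronically damaged brain seldom yields this virus. For well one, I will request serial oral-cloacal swabs and pick the highest qPCR load, since shedding persists but varies. I will vortex, clarify and filter that fluid at 0.45 µm, then use antibacterial and antifungal medium. Well two gets liver and kidney from necropsy, pooled, homogenised and clarified. Support for this ranking is modest, so I will compare both wells by supernatant qPCR.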